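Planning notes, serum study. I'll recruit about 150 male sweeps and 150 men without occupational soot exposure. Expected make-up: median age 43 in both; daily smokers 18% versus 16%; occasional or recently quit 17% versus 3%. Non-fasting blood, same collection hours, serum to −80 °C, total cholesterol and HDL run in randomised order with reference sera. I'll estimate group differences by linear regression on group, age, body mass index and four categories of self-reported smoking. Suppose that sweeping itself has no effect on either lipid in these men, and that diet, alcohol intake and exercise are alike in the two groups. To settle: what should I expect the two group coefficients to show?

Routine cholesterol and HDL assays were developed for ordinary human serum, traditionally drawn fasting. They rely on intact lipoproteins and on triglycerides being low enough not to disturb the measurement. Serum from working men stored at −80 °C meets these conditions well. Meals move total cholesterol and HDL only slightly, marked lipaemia should be uncommon, and both groups are sampled during the same hours. Absorbed soot constituents circulate at concentrations far too low to interfere with assays of millimolar cholesterol.

The regression has its own requirement, which is that men within a smoking category be comparable across groups. The excess of occasional smokers and recent quitters among sweeps deserves a look, because smoking lowers HDL and that category is mixed and self-reported. As a rough estimate, daily smoking lowers HDL by 0.1 to 0.15 mmol/L. Even if all the extra 14% of sweeps carried that full effect and adjustment removed none of it, the group difference would be only about 0.02 mmol/L. Their real effect is probably smaller, and the model will remove much of it. The corresponding distortion of total cholesterol is similarly slight.

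Sampling variation is larger. With rough standard deviations of 1.0 mmol/L for total cholesterol and 0.35 mmol/L for HDL, 150 men per group gives standard errors near 0.12 and 0.04 mmol/L. Residual smoking bias would need to be several times its generous estimate to produce a convincing false difference.

Both group coefficients should therefore be close to zero, with 95% intervals that will usually include zero and extend roughly 0.23 mmol/L either side of the estimate for total cholesterol and 0.08 mmol/L for HDL. Neither the non-fasting samples nor the smoking imbalance gives reason to expect a meaningful shift.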